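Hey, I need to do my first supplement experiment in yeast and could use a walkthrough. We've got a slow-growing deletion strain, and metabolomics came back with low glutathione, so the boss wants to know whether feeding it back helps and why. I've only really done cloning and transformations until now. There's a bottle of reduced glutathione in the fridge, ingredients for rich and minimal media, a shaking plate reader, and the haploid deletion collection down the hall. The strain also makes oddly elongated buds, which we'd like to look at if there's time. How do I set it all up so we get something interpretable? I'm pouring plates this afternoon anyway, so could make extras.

Run a glutathione dose response in the plate reader, comparing the mutant with its parent. Use minimal medium plus required supplements, because YPD already contains glutathione.

This afternoon, pour YPD for streaking, plus minimal plates with and without 1 mM glutathione, added once the agar cools to about 55 °C. Make the stock fresh at 100 mM (31 mg/mL in water), bring it to about pH 5 and filter sterilise. Fetch gsh1Δ from the collection as a positive control, since it needs glutathione to grow.

- Grow three colonies per strain overnight in minimal medium, then dilute and regrow to log phase. The gsh1Δ control may need an extra passage to exhaust its reserves.
- Wash and inoculate 200 µL wells at OD600 0.05, with 0, 0.01, 0.1, 1 and 5 mM glutathione. Include blanks and fill the edge wells with water.
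- Read every 15 minutes for 48 hours at 30 °C with shaking. Compare doubling time, lag and yield, and repeat on another day.
- Spot tenfold dilutions on your plates as a cross-check, since elongated cells can distort OD.

Rescue means the mutant gains more than the parent. If only gsh1Δ responds, low glutathione probably isn't limiting growth, but measure it in washed cells to confirm that levels recovered.

To get at why, compare equimolar N-acetylcysteine (a precursor), methionine (a sulfur source) and ascorbate (an unrelated antioxidant). Rescue by glutathione alone suggests a synthesis defect or a specific need for it, methionine points to sulfur supply, and ascorbate to oxidative stress. Later, deleting the importer OPT1 in your mutant tests whether uptake is required. Separately, delete a glutathione breakdown gene such as DUG1 and test twofold dilutions, including an untreated double mutant. Needing more suggests the breakdown products help, stronger rescue suggests intact glutathione acts, and no change is ambiguous. Check your background, because BY4741 is met15Δ and needs methionine, which should stay constant in the main experiment.

For the buds, photograph log-phase cells with and without glutathione, and measure length over width for about 100 buds per culture, blind. Use untagged cells, because the actin reporter Lifeact-GFP can itself partly correct shape in fission yeast and might hide a response in yours too. If you add it later, compare shape with and without it. Elongation often reflects a Swe1-dependent cell cycle delay, which a swe1Δ double mutant would test.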